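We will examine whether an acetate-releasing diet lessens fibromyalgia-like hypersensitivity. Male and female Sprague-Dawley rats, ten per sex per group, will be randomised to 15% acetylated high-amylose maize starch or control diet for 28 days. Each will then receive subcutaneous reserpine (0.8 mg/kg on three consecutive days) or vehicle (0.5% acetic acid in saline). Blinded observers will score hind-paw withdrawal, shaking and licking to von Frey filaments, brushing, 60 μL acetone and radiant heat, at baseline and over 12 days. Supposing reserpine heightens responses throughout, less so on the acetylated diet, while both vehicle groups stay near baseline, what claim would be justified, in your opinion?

The obvious reading is that the acetylated diet lessens reserpine-induced hypersensitivity, with randomisation and blinded scoring supporting a causal effect.

Every endpoint requires movement, however, and reserpine can cause hypokinesia, so a rat that responds less might simply be less able to move. For that to explain the result, the impairment would have to be greater on the acetylated diet. Both reserpine groups receive the same dose, and their responses rise, which is opposite to what a dominant motor deficit would produce. A diet that impaired movement by itself should lengthen heat latencies and reduce responses in its vehicle group, yet those rats stay near baseline. What remains is a motor deficit arising only from the combination and persisting over 12 days, and there is little reason to expect that from a fermentable starch.

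The straightforward interpretation holds. The authors could justifiably claim that pretreatment with acetylated high-amylose maize starch attenuates evoked mechanical and thermal hypersensitivity in the rat reserpine model of fibromyalgia, giving partial protection without evidently changing normal sensitivity.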